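Can something be scarce just where plenty of it is arriving? I have been reading about searches for metabolites that mimic a drug. The active molecule can fall inside treated cells, possibly because they export it, while dilution hides it in the medium. Anyone testing only cellular increases would discard it.

Yeast repairing broken DNA pose a similar puzzle. New packaging proteins arrive carrying a chemical tag, yet the tag's level barely rises, probably because enzymes promptly erase it. Inhibiting those enzymes reveals a brief increase. In both cases, unobserved removal could make an active process look idle.

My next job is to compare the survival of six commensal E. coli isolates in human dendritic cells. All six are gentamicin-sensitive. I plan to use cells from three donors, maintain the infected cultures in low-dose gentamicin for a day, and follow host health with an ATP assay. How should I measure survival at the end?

Looking only inside the cells would leave me with an unobserved outlet too, and its losses would be credited to killing. The bacteria correspond to the metabolite, and gentamicin erases the evidence of their export. In macrophages, an isolate that exits alive can look well cleared despite normal bulk viability. For dendritic cells, that is only my suspicion.

Unlike the yeast workers, I need no inhibitor, because I can withdraw the eraser myself. Two hours before harvest I'll wash twice and add antibiotic-free medium, then plate the whole supernatant and the lysate separately. High release would stop me calling an isolate a poor survivor. Growth outside could inflate that figure, and optical density can miss early divisions, so I'll plate each isolate's cell-free supernatant at intervals and shorten the window if numbers climb.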